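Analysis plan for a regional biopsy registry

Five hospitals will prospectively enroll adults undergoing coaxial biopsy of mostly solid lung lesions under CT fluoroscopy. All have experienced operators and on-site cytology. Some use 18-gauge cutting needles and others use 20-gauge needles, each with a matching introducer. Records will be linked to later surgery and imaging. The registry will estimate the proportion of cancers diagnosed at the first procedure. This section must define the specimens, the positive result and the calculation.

Specimens. Every site will take two or three cores, remove the gun, and aspirate through the introducer in stable patients. Part of the aspirate will go into 10% formalin for a cell block, however adequate the cores appear.

Rationale. A protocol limited to cores would leave about a tenth of cancers undiagnosed, including some whose cores read as benign. Cell blocks miss more, around three tenths, but their failures overlap only partly with those of cores. Using both leaves about a twentieth undiagnosed. The aspirate probably captures tumor cells when coring yields little tissue or strays from the target.

Reference diagnosis. Negative biopsies will be followed to a final diagnosis, and lesions that remain suspicious will be investigated further.

Calculation. The specimens will be reported separately. Among N confirmed cancers, let C be the number with malignant cores and B the number malignant only on the block. Core sensitivity is C/N, combined sensitivity is (C + B)/N, and the share of misses recovered is B/(N − C).

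The primary analysis will classify a procedure as positive when either specimen shows malignancy.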